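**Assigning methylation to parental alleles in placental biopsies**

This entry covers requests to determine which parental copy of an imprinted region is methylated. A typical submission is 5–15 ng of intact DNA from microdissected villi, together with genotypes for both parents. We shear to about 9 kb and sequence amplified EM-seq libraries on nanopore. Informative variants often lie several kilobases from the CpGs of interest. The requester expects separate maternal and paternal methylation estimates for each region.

Each estimate depends on independent molecules linking a variant to those CpGs. Standard denaturation (20% formamide, 85 °C) appears to leave fewer, probably because heat breaks long strands. Deeper sequencing cannot replace them.

1. Recover the cleaned, TET2/BGT-protected DNA in 6.6 µL. Concentrate larger eluates completely to this volume, since taking an aliquot discards alleles.
2. Add 13.4 µL formamide, incubate for 10 minutes at 80 °C and chill at once. This is the key change, because about 67% formamide separates strands with less heat.
3. Assemble the 100 µL deamination in the same tube. APOBEC works without the formamide being removed.
4. Purify, amplify with KOD One, which copies long uracil-containing templates, and deplete short products with 0.82–0.9 volumes of ProNex beads.
5. Check an unmethylated spike-in, because unconverted strands can mimic a methylated allele.
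6. Deduplicate before assigning parents, so that copies of one molecule cannot suggest imprinting.

Evidence for improved complexity is limited. Confirm it on spare DNA by counting unique spanning reads under both conditions at matched depth.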